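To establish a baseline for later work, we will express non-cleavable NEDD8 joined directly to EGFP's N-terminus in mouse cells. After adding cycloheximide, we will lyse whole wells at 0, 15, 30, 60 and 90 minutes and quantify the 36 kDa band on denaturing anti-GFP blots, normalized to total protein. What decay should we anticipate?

Prolonged cycloheximide treatment makes cells sick, but a ninety-minute chase is short enough to put that aside.

What caught my eye was the fluorescent domain with a partner attached flush against it. That arrangement can yield protein that is present but barely glows, probably because folding or maturation suffers. This particular fusion is nearly dark in mammalian cells, so a cytometry experiment would miss most of its accumulation and would need a spacer, such as eight residues, between the domains.

Darkness can mislead only when the protein's fluorescence is measured or used to choose cells. Here whole wells are lysed, and an antibody detects denatured chains whether or not they ever glowed. The construct can therefore stay as proposed. Expect rapid loss, with a half-life on the order of half an hour, depending on the line. Keep the bands within the linear range, express each relative to time zero, and fit the decay as usual.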